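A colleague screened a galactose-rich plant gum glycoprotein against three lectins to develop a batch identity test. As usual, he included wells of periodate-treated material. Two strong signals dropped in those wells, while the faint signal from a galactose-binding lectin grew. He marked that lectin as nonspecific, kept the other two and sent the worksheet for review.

Opposite shifts can arise because periodate destroys sugars with vicinal diols while sparing others, such as 3-substituted galactose. One lectin can lose its ligand while another gains access to inner residues. Such exposure is unproven here, but rejecting the third lectin is premature. He should run several periodate doses beside a mock treatment, reduce leftover aldehydes, and test galactose competition on the oxidized gum. He should also try that lectin on an oxidized nonbinding glycoprotein. A gain that is confined to the gum and blocked by sugar supports carbohydrate recognition.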